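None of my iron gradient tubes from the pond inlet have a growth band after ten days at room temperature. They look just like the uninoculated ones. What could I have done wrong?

My best bet is the FeS, with pH next. Your blanks help separate the causes:

1. If they have no orange haze, iron or oxygen is probably missing. Use fresh, black, well-washed FeS and leave an air headspace.
2. If they rusted throughout within a day or two, suspect high pH. Bubble the top layer with CO2 after autoclaving to reach pH 6.1 to 6.4.
3. If they developed a gradual haze, suspect the inoculum. Collect fresh, fluffy orange floc and inject 10 to 50 µL vertically through day-old tubes.

Before discarding anything, check the inoculation track with a DNA stain, since oxides can hide growth. Next time, include a known culture if you can borrow one. If only that grows, try floc from another seep.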